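Criteria written with the clearest examples in mind tend to disqualify real but less tidy ones. I've met this twice in my reading.

In malaria, the protein that lets infected red cells gather uninfected ones is often sought among transcripts exclusive to parasites with that ability. But the responsible gene can also be slightly active in parasites without it, so exclusivity eliminates the right answer.

In HIV work, an antibody's breadth is the share of strains that it inhibits by at least half. One whose effect flattens out lower looks narrow, even when it acts on many strains. The biology is unrelated, but both errors stay hidden until someone revisits the rejects.

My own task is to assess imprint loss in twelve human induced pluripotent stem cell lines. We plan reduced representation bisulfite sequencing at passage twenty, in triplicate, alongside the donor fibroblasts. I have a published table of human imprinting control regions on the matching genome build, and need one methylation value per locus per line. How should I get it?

Taking only CpGs within the table's intervals would give me a disqualifying rule of my own. An imprinted site just outside would go the way of the nonexclusive transcript or the low plateau, and I could miss a line's defect or put it down to poor coverage.

In mouse cells, catalogued boundaries can divide or shorten a region enough to hide nearly all its signal. That rests on few loci in one catalogue, so for my table it's only a suspicion. To settle it, I'll plot the gaps and 1–2 kb flanks, looking for adjoining CpGs near 50% in fibroblasts and severely reduced across a line's replicates. Where they occur, I'll merge or extend, confirming important changes with allele-specific data. Then I'll freeze the boundaries, average all CpGs with 20 reads in every sample, and report scores before and after revision.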